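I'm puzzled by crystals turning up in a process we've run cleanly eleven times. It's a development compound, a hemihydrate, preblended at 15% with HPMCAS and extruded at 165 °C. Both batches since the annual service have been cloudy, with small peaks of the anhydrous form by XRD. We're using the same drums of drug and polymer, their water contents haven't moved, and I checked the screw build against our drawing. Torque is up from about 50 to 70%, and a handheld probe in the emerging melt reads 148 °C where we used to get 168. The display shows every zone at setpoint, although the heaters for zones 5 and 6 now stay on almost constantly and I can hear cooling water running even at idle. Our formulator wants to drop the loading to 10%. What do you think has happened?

A cooling valve for zones 5 and 6 is probably stuck open, miswired or bypassed since the service. That explains the running water, busy heaters and higher torque, and a melt 20 °C colder leaves dehydrated drug undissolved. Keep the loading at 15%.

- With no cooling demanded, check those zones' return lines. If water flows, have the solenoids cleaned or replaced, and their wiring, orientation and bypasses checked.
- Check both thermocouples against an independent probe, since a poorly seated one can show setpoint while the barrel runs cold.

After the repair, confirm about 168 °C melt temperature, 50% torque and a clear strand with clean XRD. Hold the two cloudy batches, and add melt temperature to your post-service checks.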